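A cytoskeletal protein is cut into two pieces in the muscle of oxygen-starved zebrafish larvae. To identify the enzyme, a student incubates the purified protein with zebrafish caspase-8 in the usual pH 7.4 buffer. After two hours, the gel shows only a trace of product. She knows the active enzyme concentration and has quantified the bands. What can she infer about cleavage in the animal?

Well below Km, substrate disappears as dS/dt = −kES, where E is active enzyme and k is kcat/Km. Integrating gives k = −ln(1 − f)/(Et), with f the fraction cleaved. Because both proteins carry ionizable groups, k depends on pH. Changing E or t leaves that dependence hidden, and oxygen-starved muscle acidifies.

She should therefore compare pH 7.4, 7.0 and 6.5, with enzyme-free blanks, then match the muscle's measured pH. Limited mammalian evidence suggests that caspase-8 cuts gasdermin E at caspase-3's site, Asp270, much better at 6.5, bypassing caspase-3 in acidified cells. Her pair may behave differently.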